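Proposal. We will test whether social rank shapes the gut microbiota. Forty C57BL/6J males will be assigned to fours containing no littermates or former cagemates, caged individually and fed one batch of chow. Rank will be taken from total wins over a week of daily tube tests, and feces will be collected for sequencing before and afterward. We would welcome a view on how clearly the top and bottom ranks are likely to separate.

Review. Sharing microbes by eating cagemates' droppings often blurs such comparisons, but individual caging prevents it.

That same housing leaves the ranking procedure as the only social life these animals have. Tallying contests always produces a first and a last, even if the contests are too slight to establish any standing. Here the tube probably offers too little territorial interaction, and winners may keep reversing all week. I would expect weak separation or none, which you could misread as evidence that rank has no effect, when the mice may never have held ranks.

Isolated strangers should not be assumed to form a hierarchy through tube tests alone. The literature is divided, so test this in your colony. Before the tournaments, add about six days in which every pair meets once in each home cage for 30 to 60 minutes, giving all males equal exposure. Record each opponent's fraction of the total defensive time, because that, unlike attacks or matched weight, predicts rank. Then compare tube stability with coin-flip simulations, and take the final samples only once the order has survived four consecutive round robins.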